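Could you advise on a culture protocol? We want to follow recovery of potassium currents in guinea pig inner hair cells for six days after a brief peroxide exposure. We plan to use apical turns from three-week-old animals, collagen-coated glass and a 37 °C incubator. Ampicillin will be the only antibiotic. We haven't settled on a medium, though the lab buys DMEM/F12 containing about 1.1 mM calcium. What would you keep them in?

People usually fear aminoglycoside damage in hair cell cultures, but with ampicillin alone you avoid that.

I would think harder about your baseline, because you need it to hold steady for days outside the animal. Cells that rely on constant stimulation to stay differentiated can drift back towards immaturity when their new environment takes it away.

For inner hair cells, that stimulation is a steady depolarising current through the transducer channels, most of which close in millimolar calcium. If your cells drift for that reason, their fast BK current will dwindle during the recovery period. You might then describe permanent or progressive oxidative injury that was really caused by the medium.

I can't promise that guinea pigs behave this way, or even that their cells will last six days. Post-hearing gerbil cells offer a rough guide. Those remain recordable for at least eight days, but in ordinary medium they lose BK by about day 5 and develop about 100 pA of immature inward rectifier by day 8. Calcium near the endolymph level helps them keep BK.

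Start with unexposed explants in two media: your DMEM/F12, and the same buffered to about 40 µM free calcium with roughly 2.2 mM HEDTA. Verify that concentration. Record acutely and on days 3 and 6, reading BK near −25 mV within 0.7–1 ms of the step. If the gerbil pattern applies, low calcium should retain more. In that case adopt it, and give every recovery time its own unexposed control.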